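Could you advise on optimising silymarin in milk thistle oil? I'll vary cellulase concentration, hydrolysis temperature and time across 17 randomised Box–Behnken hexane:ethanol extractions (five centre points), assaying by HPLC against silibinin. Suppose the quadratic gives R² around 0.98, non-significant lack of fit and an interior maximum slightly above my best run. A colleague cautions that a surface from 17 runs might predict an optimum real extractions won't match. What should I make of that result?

A three-factor quadratic has ten coefficients, so 17 runs leave seven residual degrees of freedom, three for lack of fit and four for pure error. This is the standard Box–Behnken design and is adequate for a smooth response.

The colleague's concern would matter most if the model predicted a large gain or an optimum outside the sampled region. Here the maximum is interior and only slightly above a yield already obtained, so little is being asked of the model. A high R² alone can flatter ten coefficients, but the lack-of-fit result also indicates that departures from the surface are comparable to replicate scatter. Any overprediction is likely to be about the size of ordinary experimental error.

A broad peak could leave the exact best settings uncertain, but that has little practical cost, because nearby settings would then give almost the same yield.

The result should be accepted as a credible optimum for silymarin, measured as silibinin equivalents, within the tested ranges and this solvent system. About three fresh extractions at the predicted settings, compared with the prediction interval, are the normal final step. They will probably agree with the prediction, although they may not be measurably better than the best existing run.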